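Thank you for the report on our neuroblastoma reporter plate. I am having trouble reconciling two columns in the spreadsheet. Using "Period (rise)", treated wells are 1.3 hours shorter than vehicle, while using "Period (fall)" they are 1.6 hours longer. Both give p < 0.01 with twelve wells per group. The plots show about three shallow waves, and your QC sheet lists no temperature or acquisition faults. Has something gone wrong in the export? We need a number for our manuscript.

The export is probably fine. Opposite shifts usually mean that the waveform changes over time, differently in the two groups. If successive peaks broaden, rising edges come closer together and falling edges further apart, even at constant period. With three shallow waves, damping or baseline drift can do this consistently enough to give small p values.

I wouldn't publish either number alone, or their average. Overlay the raw group traces, confirm that both groups are rhythmic, exclude the first 12 to 24 hours, and detrend identically. Over one window, test the difference separately using a damped cosine fit, peaks, troughs, and rising and falling crossings. Check the fit's residuals, but don't use it as a tiebreaker, since changing shape can bias it too.

If the directions agree and survive reasonable changes in window and detrending, report the five differences with confidence intervals after replicating on independent plates. If they still conflict, show all five and write that no consistent period change could be established because the direction depended on the method. To resolve it, try a second clock reporter or record five or six cycles after synchronizing with 100 nM dexamethasone.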